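An immunologist would naturally assume that killing dendritic cells lowers the dendritic cell count. In inflamed mouse lungs, it needn't. Over days of depletion, inflammatory dendritic cells build up as the conventional ones die, and a broad count that includes both can hardly budge.

A cell biologist might equally assume that an overactive regulator will show in an extract. Yet kidney cells missing Rac1 overactivate the contraction switch RhoA specifically in the phase before division, and a mixed culture can read as normal. Both people have lumped the part that matters with parts doing something else.

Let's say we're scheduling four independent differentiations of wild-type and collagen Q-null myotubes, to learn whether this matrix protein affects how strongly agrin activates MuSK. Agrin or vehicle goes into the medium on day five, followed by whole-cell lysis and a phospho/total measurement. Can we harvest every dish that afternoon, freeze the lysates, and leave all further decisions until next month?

Notice that harvesting merges compartments, only one of which saw the stimulus. Once merged, their differences can dilute or cancel. Internal MuSK dilutes the signal as the out-of-phase cells do. And as in the lung, there's an offset: this particular mutant appears to have fewer surface receptors, with more phosphorylation apiece. Next month you'd find similar ratios, declare no effect, and have no intact cells left to check.

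Loss of a matrix protein can change the surface pool even when total receptor is constant, so surface labelling belongs on harvest day. In each differentiation, reserve unstimulated dishes of both genotypes, apply membrane-impermeable biotin, and quench before lysing. Blot the streptavidin-captured MuSK alongside a surface loading control. If totals match, divide phospho/total by surface MuSK, each relative to wild type, before averaging the four runs. Then show the overall and per-surface values side by side.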